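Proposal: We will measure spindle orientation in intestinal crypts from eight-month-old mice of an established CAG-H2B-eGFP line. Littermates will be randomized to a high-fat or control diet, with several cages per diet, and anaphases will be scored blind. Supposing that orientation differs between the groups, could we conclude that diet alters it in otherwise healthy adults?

Review: These animals will express a tagged histone strongly for months, and such a burden can cause illness that is invisible early in life. Pigs with this reporter can develop severe neurodegeneration at three to five months, probably through overexpression, which is why a dimmer, heterozygous IRES knock-in in the ACTB 3′ untranslated region is preferred for them. Similar disease here would undermine the words "otherwise healthy".

That objection needs a host that tolerates the reporter poorly, however, and established mouse lines live and breed normally with it. Both diet groups also carry the same transgene. The conclusion would be justified, and I recommend proceeding as written.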